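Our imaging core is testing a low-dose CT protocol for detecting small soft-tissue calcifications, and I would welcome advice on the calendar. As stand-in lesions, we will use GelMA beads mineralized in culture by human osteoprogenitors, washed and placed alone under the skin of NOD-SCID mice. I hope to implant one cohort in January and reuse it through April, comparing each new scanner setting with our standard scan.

Mineral in such beads can be temporary when no osteoinductive factor accompanies them. Expect it to be detectable in weeks 1 to 3, with little or none from about week 5, so a lesion missed in March might simply be gone. Complete your comparisons within three weeks of surgery, pairing each test with a standard scan that day, and implant fresh cohorts for later rounds. For longer-lived targets, add BMP-2 at implantation, although they will turn into bone. The timing has little evidence behind it, so check it with weekly pilot scans through week 5.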